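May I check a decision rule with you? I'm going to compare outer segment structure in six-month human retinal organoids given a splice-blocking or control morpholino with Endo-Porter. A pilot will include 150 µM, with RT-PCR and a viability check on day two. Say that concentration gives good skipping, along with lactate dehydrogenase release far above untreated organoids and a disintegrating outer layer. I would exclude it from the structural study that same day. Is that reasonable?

Yes, exclude it that day. Patience matters when an active, tolerated oligo gives little skipping at first, because skipping in mature retinal organoids can grow for four weeks. In your example, the tissue is already plainly injured. Further skipping would not make its outer segments interpretable, since you couldn't separate loss of the exon from general damage. The pilot would show that the oligo is active, so keep it. Drop 150 µM and run the structural study on fresh organoids at 10 µM with 6 µM Endo-Porter, dosed weekly for a month.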